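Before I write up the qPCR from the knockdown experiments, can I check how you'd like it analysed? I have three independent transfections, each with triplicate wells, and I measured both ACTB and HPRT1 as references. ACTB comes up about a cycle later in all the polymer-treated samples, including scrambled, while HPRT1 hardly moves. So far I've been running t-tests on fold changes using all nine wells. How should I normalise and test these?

Please normalise to HPRT1 and run the statistics on ΔCt values, with n = 3. The wells are technical replicates, so counting all nine overstates your confidence. ACTB appears to respond to the polymer, and using it would make target expression look about twice as high relative to untreated cells. Averaging both references would retain some of that bias.

1. Calculate ΔCt for each well as target Ct minus HPRT1 Ct, then average the three wells per condition within each transfection.
2. Subtract the matching scrambled polyplex ΔCt from the same transfection to get ΔΔCt.
3. For one comparison, use a two-tailed paired t-test on the three pairs of ΔCt values. For several, use ANOVA with transfection as a block, followed by Dunnett's test against scrambled.
4. Convert the mean ΔΔCt and its 95% confidence limits to fold change using 2^(−ΔΔCt), assuming both primer efficiencies are near 100%. Plot all three experiments as points.

Show scrambled against untreated too, so that any polymer effect on the target is visible. Include the Ct values for both references to justify dropping ACTB, confirm that RNA input was equal, and check viability, since the shift could reflect toxicity.

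Your p-values will probably rise, so lead with the effect size. If you have spare cDNA, add another reference such as TBP to support HPRT1.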